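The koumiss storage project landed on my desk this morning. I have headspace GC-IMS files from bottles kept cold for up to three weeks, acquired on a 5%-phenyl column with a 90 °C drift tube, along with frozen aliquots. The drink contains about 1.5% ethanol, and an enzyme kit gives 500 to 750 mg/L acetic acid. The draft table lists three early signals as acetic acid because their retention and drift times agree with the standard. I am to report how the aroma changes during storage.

My main question is whether this instrument sees the acid in koumiss at all. The kit shows that it is present, but IMS can miss around 700 mg/L in fermented dairy. Meanwhile, ethyl acetate can imitate two acid peaks and diacetyl a third, so the draft could be hiding two aroma compounds. The evidence is thin and some labs resolve all three, which means I need to check our own setup.

First, I'll inject acetic acid, ethyl acetate, diacetyl and ethanol separately before calling anything a monomer, dimer or trimer. Ethanol may tail for 100 seconds or more at about 1.05 and 1.14 times the reactant ion drift time.

Next comes the deciding test. I'll run a similar cultured milk with little yeast activity and at least 750 mg/L assayed acetic acid, or spike an aliquot and match its original pH. Real acid peaks should appear or grow, as they may on a sensitive instrument.

If they don't, I'll provisionally rename only the signals that match our ethyl acetate or diacetyl standards, record the overlaps, and take the acid values from the kit.

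I'll request GC-MS confirmation too. A scan starting above m/z 47 to avoid ethanol would lose the acid's strongest ions, 43 and 45, and the ester's main ion, 43. Diacetyl should be easier to confirm.

If peaks overlap and our hardware permits, I'll measure 50 ppm acetic acid with 0.1 ppm diacetyl at drift tube temperatures from 60 to 140 °C. Heat moves diacetyl to shorter drift times relative to the acid, so it can leave one acid peak and land on another. I'll cover the whole range, watch for a mixed dimer, and take the lowest temperature that separates them cleanly, perhaps near 120 °C. Heating adds noise and may not improve sensitivity. A polar column is my fallback.

Finally, I'll repeat the standards at the working temperature and verify separation in ethanol-rich koumiss, giving ethyl acetate its own check.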